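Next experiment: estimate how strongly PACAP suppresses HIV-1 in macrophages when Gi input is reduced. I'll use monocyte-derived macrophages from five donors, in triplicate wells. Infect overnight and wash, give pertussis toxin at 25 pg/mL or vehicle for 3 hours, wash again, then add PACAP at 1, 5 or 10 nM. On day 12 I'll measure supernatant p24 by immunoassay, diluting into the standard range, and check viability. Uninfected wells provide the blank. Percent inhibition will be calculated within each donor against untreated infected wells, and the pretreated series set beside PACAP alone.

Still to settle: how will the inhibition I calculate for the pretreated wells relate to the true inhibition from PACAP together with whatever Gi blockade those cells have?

Your immunoassay responds to capsid protein in the supernatant, whether it comes from new virions, dying cells or leftover inoculum. Uninfected blanks won't remove leftover inoculum, which would put a floor under every infected well and understate inhibition. If it made up 5% of the control signal, a true 60% would read as 57%. After two washes and twelve days of productive infection it should usually be smaller than that. Neither PACAP nor the toxin is likely to interfere with antibody binding at these concentrations, and dilution into range deals with saturation.

The toxin could also lower p24 without acting through Gi, because its binding subunit has anti-HIV activity of its own. However, that is generally an effect of roughly nanomolar concentrations, and 25 pg/mL is only about 0.24 pM, applied briefly and washed out. It is thousands of times too dilute to be a likely contributor. Cell loss could mimic inhibition too, but is unlikely at these doses, and your viability check should reveal it if it accounts for the number of attached cells.

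Now suppose there were no Gi blockade at all, which is possible with so little toxin for three hours. The pretreated series would simply overlay PACAP alone, and the calculation would still be correct for those cells. Any Gi modification that does occur is covalent, so it survives washing and fades as the protein turns over.

The calculated inhibition should therefore closely match the true combined inhibition of p24 output by PACAP and whatever blockade the cells have, with at most a slight underestimate. Untreated infected wells are the right denominator for that quantity. You would need toxin-only wells to separate PACAP's share, and a functional Gi check before reading overlapping curves as Gi independence, but neither is needed for the combined estimate.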